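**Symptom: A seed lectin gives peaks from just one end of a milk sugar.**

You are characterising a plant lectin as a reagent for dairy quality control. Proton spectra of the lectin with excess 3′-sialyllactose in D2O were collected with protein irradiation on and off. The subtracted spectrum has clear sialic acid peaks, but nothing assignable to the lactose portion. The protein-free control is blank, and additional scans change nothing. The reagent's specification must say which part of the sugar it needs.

**Cause.** These peaks arise when saturation passes from the protein to nonexchangeable ligand protons within about 5 Å, and the ligand then returns to solution. Hydroxyl protons have exchanged for deuterium, so their hydrogen bonds give no direct signal. Galactose touching the protein through O4 and C6 is easily missed, because nearby protons fall in a crowded region and its resolved H1 and linkage H3 may lie too far away. An essential galactose and an idle one can thus look alike.

**Remedy.** Change the ligand to tell them apart.

1. Set up three equivalent tubes containing 25–50 µM lectin. Add 3′-sialyllactose to one, 6′-sialyllactose to another and 2-O-methyl-α-Neu5Ac to the last, at the same concentration of 1–2 mM.
2. Saturate for 2 s at 285–288 K. Express each resolved response as (Ioff − Ion)/Ioff, the fractional intensity lost on irradiation. Leave overlapping positions undetermined.
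3. To verify activity within a sample, you can mix both sialyllactoses and read their separate Neu5Ac equatorial H3 peaks. Check any missing isomer by itself, as it may have been displaced.
4. Find the outcome below.

| Ligands detected | Interpretation |
|---|---|
| All three bind. | Sialic acid is enough, but affinities may vary. |
| Only the 3′ isomer binds. | Galactose and its linkage probably matter. |
| The 3′ isomer and glycoside bind. | The 6′ isomer may clash with the protein. |
| Only the two isomers bind. | Extra contacts probably tolerate both linkages. |

5. Verify the assignment through competition, measured affinities or a structure of the complex.

**Cautions.** Write "no detectable binding" with the concentration used, since a shortened ligand may simply bind too weakly to see. Very slow release also suppresses these signals and calls for a different assay. Silent but necessary neighbours do occur, though there is little evidence on how common they are.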